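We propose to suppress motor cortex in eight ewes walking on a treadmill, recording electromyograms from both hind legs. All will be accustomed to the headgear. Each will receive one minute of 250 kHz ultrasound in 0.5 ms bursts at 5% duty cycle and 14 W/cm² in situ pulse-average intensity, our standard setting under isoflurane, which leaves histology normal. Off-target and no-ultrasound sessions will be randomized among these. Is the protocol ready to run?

Not yet. The dose has earned its reputation in subjects that cannot respond, and is about to be given to subjects that can. Evidence of that kind shows that tissue survives. It is silent on whether an animal will carry on normally, because anesthesia removes the behavior that would tell you otherwise.

Here the histology is being asked to vouch for steady walking. A ewe that reacts to the beam adds muscle activity of her own, which could bury a decrease of only 4–8% and persuade you that suppression had failed.

Most awake sheep can be expected to shake their heads or move suddenly at this intensity, despite the low duty cycle and their familiarity with the equipment. The reason is unknown. Please replace the fixed dose with an individual one. Before collecting data, sonicate each ewe for about ten seconds, and if she reacts, lower the intensity and retest until she stays undisturbed. Plan on about 5 W/cm², roughly a third of your setting, with an occasional animal near 1.5. These estimates rest on limited evidence, but suppression remains detectable at such tolerated doses. Record each ewe's final intensity and use it for her off-target sessions too.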